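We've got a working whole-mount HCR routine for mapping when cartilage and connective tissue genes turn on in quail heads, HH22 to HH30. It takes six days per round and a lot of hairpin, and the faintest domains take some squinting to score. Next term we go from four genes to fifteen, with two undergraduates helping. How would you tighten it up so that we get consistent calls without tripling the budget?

I'd keep the chemistry that works and save through multiplexing, smaller volumes and fewer wasted stages. Consistency will come mostly from shared controls, fixed scoring rules and confirming faint onsets on sections.

- Run five panels of three genes, adding a reference such as Sox9 in a fourth channel if your microscope allows. Assign one initiator to each fluorophore so you can buy the same few amplifiers in bulk.

- Bisect heads and remove the eyes. Each half can take a different panel, and many will fit in 100 to 200 µl in a round-bottomed 2 ml tube. Keep hairpins at your current concentration while reducing volume, then test half strength on bright genes using paired halves.

- Screen HH22, HH26 and HH30 first, then fill in around each onset. Save full replication, around five embryos, for the last negative and first positive stages.

- Call faint onsets on serial fresh-frozen sections, working backward until those are negative too. Whole mounts can miss weak expression in facial mesenchyme and suggest a false gene order, even with extra probe and good signal elsewhere. The effect in quail is uncertain, so first compare both preparations on your faintest gene. One head supplies slides for several panels.

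- Put the faintest gene of each panel in 647 and the brightest in 488. For weak targets, add probe pairs, up to 30 or 40 if the transcript allows, or raise the probe concentration before spending more on hairpin. Pooled oligos designed against quail sequence are usually cheaper than commercial sets if you can validate them.

- Bank embryos in methanol before term, with one fixation time and one person checking stages. Also freeze some unfixed heads per stage in OCT at minus 80°C. Include a known positive and a no-probe half in every round, and give both students a mix of stages so operator isn't confounded with age.

- Fix the clearing and imaging settings for each gene. Have both students score coded stacks as present, absent or uncertain against reference images, and define onset beforehand, for example as signal above control background in the same domain in four of five embryos. Settle disagreements on sections, and compare gene order within one preparation.

Pilot the changes on your four known genes, which also trains the students. I'd leave the six days alone and overlap two batches, since most of that time is waiting. Reusing hairpins can save more, but reserve it for the initial screen, because variable strength could shift an apparent onset.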